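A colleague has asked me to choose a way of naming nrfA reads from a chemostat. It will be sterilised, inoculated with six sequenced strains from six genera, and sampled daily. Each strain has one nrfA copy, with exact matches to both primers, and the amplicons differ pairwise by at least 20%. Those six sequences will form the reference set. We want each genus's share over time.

Primer mismatch is the obvious worry, but all six templates match exactly. I do hesitate at putting organism names on nrfA, whose history often conflicts with taxonomy. In soil, many OTUs stall at Bacteria, probably because similar references with unrelated names compete for votes. There I would prefix every rank with the gene clade.

Such competition needs close rivals with different labels, or genus labels covering dissimilar copies. I have neither. Each genus has exactly one sequence, far from the other five, and every genuine read comes from one of them. Even greedy clustering at 97% can't merge sequences so far apart.

I'll cluster as usual, train the classifier on the six plain lineages, and plot each genus's share of the reads by day.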